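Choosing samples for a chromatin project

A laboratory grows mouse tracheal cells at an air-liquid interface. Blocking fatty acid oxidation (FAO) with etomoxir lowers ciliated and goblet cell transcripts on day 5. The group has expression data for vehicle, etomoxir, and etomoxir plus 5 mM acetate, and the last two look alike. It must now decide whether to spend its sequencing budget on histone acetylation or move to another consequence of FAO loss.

The budget decision should wait for an acetate-only control. At 5 mM, acetate or citrate can itself block airway differentiation, even after pH adjustment. Feedback on FAO is a possible but unproven reason. A rescue can therefore fail despite delivering acetyl-CoA, and metabolite measurements would not expose the problem. Laboratories report mixed results, so check your own cultures as follows.

1. Run vehicle, inhibitor, supplement alone, and the combination in at least three independent cultures, matching sodium and pH. Collect a day 0 sample to verify marker induction.

2. Call the respective mean log expression values V, I, S, and B. Examine S first. The fraction rescued is (B − I)/(V − I), but even a perfect bypass should reach only about (S − I)/(V − I). If this ceiling is near zero, the rescue is uninformative and cannot justify dropping the chromatin project.

3. If acetate suppresses the markers, lower the dose until it spares them, then repeat the rescue. Only then confirm acetyl-CoA replenishment. A suitable dose may not exist.

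4. Leave FAO intact and restrict cytosolic acetyl-CoA from the onset of differentiation. Separately inhibit the citrate carrier SLC25A1 with 2 mM benzenetricarboxylate and ATP citrate lyase with 60 µM SB204990. These starting doses are unvalidated. Score mature cells around day 10.

5. Verify depletion, for example through histone acetylation, because ACSS2 can compensate using acetate. Restricting this supply can reduce ciliation, so try knockdown of either target or the lyase inhibitor BMS-303141 before accepting a null.

Impaired differentiation in healthy cells is consistent with a cytosolic shortage and gives the chromatin project a basis. Normal differentiation despite confirmed depletion favors examining other FAO outputs, such as protein glycosylation, although restoring glycosylation has not been shown to restore differentiation. Neither outcome tests mitochondrial acetyl-CoA.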